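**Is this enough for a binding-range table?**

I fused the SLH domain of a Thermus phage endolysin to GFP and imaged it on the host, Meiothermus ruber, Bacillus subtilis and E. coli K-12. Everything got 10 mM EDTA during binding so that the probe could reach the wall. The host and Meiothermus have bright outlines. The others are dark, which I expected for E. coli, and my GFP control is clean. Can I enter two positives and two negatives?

**Best answer:** Enter the dark ones as unresolved until you have seen them without EDTA. It strips lipopolysaccharide and disturbs S-layers, either of which might carry a ligand. Untreated E. coli can bind an SLH domain despite lacking the classic wall polysaccharide. Nobody knows how common that is, so test yours.

Split all four cultures in exponential phase. Give washed cells roughly 0.16 µM fusion in 50 mM Tris-HCl, pH 7.4, with or without 10 mM EDTA, for an hour at 37°C. Wash twice and use phase contrast to exclude debris. Keep your GFP control, and add a motif arginine-to-alanine mutant that you have verified is dark on the host.

The untreated tubes define native surface binding, so a species that glows only there goes in as a positive, marked EDTA-sensitive. Glowing in both tubes fits an anchored ligand, and brightening with EDTA suggests masked sites. Write "no detectable binding" only when both are dark. If you also want a killing range, assay that separately, because the two can differ.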